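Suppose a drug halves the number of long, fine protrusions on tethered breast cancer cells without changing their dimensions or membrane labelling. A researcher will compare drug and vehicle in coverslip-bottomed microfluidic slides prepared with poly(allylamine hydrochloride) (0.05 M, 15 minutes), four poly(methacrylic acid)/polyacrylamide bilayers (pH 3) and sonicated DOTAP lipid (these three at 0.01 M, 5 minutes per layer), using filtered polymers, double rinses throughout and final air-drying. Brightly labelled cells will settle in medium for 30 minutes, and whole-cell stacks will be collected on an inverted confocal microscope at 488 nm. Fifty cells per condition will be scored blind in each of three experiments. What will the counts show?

A cell entering your channel sinks to the floor within minutes, where its negatively charged membrane meets cationic DOTAP and is held. The hydrated polymer underneath offers little for its integrins to grip, so it stays rounded and keeps extending protrusions from its free surface. It never experiences the pH 3 baths, and the rinsed poly(allylamine) is largely covered.

The surface may change while the cell waits, because neutral medium ionises poly(methacrylic acid) and loosens the hydrogen bonds between uncrosslinked layers. To spoil the comparison, though, this would have to let cells spread or drift away. The electrostatically anchored base should remain even if outer material is shed, and 30 minutes on that poorly adhesive residue gives little opportunity to spread. With no vigorous washing described after seeding, the cell should still be in place and in its suspended-like state when you image it.

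The laser then reaches it through the coating, which could in principle dim or blur the finest protrusions. However, these polymers and DOTAP barely absorb at 488 nm, and the film is roughly tens of nanometres thick, well below the wavelength. It would take substantial haze to hide brightly labelled protrusions. Since their dimensions and labelling are unchanged by the drug, any small detection loss would remove the same fraction in both groups, and whole-cell stacks will capture those above the contact plane.

Your counts should show about half as many protrusions per cell with drug as with vehicle, with ordinary scatter among the three experiments.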